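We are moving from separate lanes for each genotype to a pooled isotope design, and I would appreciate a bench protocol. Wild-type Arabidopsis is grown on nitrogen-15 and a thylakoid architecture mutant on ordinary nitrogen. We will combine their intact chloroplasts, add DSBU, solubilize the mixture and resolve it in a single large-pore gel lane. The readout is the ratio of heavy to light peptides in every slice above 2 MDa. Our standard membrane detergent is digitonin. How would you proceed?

Use 1% SDS to solubilize the cross-linked pool, and replace Coomassie with SDS for the separation. Pooling controls for handling differences, but it cannot give you ratios for assemblies that never dissolve. DSBU makes intact chloroplasts largely resistant to digitonin. Dodecyl maltoside yields little above 2 MDa, and Triton X-100 helps only partly. SDS releases the material while the cross-links keep it connected.

1. Combine equal chlorophyll amounts of the two genotypes and adjust to 0.3 µg chlorophyll per µL. Reserve a portion to process identically without DSBU.
2. Add DSBU to 1 mM, with DMSO at 10% final, and leave for two hours at room temperature.
3. Prepare 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Mix one volume with one volume of suspension.
4. Allow 20 minutes at room temperature, then centrifuge at 20,000 × g for two minutes.
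5. Apply supernatant corresponding to 20 µg chlorophyll to the large-pore gradient gel, adding no Coomassie.
6. Use dye-free cathode buffer containing 0.1% SDS. Raise the voltage from 0 to 100 V across 45 minutes and on to 460 V across 18 hours.
7. Slice, digest and measure both lanes. Verify that the high-mass signal depends on DSBU and that known subunits cluster before you interpret ratios.

If tuning is needed, vary DSBU between 0.5 and 5 mM at constant SDS, expecting 1–2 mM to be useful. Choose by summed iBAQ and cross-link counts in your target slices, because a weakly stained lane can still give good spectra.

The evidence for this approach is narrow, so check recovery from each genotype separately. Native standards give only apparent masses here, and better extraction does not establish native structure or activity. Back new associations with interprotein cross-links, but do not treat a missing link as proof of absence.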